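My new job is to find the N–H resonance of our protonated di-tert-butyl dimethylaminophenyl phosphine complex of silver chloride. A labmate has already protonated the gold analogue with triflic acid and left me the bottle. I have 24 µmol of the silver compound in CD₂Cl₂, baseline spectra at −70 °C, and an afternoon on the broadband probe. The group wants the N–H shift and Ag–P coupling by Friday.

The gold recipe is a poor guide, because silver leaves phosphorus much more readily. With triflic acid I would probably get solid AgCl and a phosphonium salt, however carefully I cooled it. I actually want an anion that binds: HCl should turn the metal end into a soluble chloroargentate while protonating nitrogen.

One equivalent comes to 6 µL of the 4 M dioxane solution. I'll inject that in a dry ice bath and carry the tube cold to the magnet. Some starting complex may remain.

At −70 °C I'll look around 10 ppm for N–H and about 1 ppm downfield of the original N-methyl peak. Phosphorus may show only a hump. To get the coupling, I'll try −60 °C, then −50 °C, beyond which I expect the sample to deteriorate. The splitting should shrink by roughly a quarter. That puts it close to a P–H coupling, so it only counts with the proton decoupler on.

I'm extrapolating from one ligand, so I'll recool and check for new peaks. Friday's slide will say "probable dichloride zwitterion," since this route doesn't deliver the simple cation.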